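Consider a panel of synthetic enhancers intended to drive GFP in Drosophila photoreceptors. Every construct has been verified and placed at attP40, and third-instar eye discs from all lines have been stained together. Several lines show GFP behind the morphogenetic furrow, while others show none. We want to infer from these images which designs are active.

Let C be 1 when photoreceptors are present with their normal identity, and A be 1 when the enhancer would drive detectable expression in them. Each is otherwise 0. Assuming staining works, photoreceptor GFP is G = C × A.

Thus G = 0 implies A = 0 only if C = 1. Verified constructs, attP40 and positive neighbours never measure this line's C.

Measure it by co-staining for endogenous Elav behind the furrow, alongside a positive line. Normal Elav without GFP supports inactivity at this stage. If Elav is also absent, either value of A fits, so report the line as inconclusive.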